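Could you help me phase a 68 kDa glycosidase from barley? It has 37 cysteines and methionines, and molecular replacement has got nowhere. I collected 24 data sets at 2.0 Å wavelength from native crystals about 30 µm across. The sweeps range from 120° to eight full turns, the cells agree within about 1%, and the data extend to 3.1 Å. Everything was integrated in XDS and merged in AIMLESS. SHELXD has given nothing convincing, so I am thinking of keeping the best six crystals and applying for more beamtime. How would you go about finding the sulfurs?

Keep all 24 for now and redo the merge. Your Bijvoet differences are only about 1%, so errors left by conventional scaling can bury them however much you collect. The merging program alone can decide whether you find the sites.

1. Index all the unmerged data sets consistently and give them to phenix.scale_and_merge with Friedel mates separate. It scales locally in reciprocal space and weights data sets to preserve anomalous differences. This is the step that matters most.
2. Lower minimum_datafile_fraction from 0.30 to below your smallest-to-largest ratio of observation counts, or short sweeps will be excluded. Your ratio is probably near 0.04, so try 0.03.
3. Retain crystals whose own anomalous correlation is zero or slightly negative, as most may be.
4. Cluster the cells with BLEND, but merge the clusters in Phenix, since BLEND's synthesis mode uses AIMLESS. Compare them with the full merge using phenix.anomalous_signal and SHELXC. Drop data only if a subset is clearly better or a crystal is truly non-isomorphous.
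5. Hope for an overall half-set anomalous correlation of about 0.6 or more, multiplicity in the hundreds with mates separate, and overall I/σ well above 100. These are rough guides. If the signal stays weak, use new beamtime for long, low-dose sweeps from good crystals.
6. Pass the Phenix intensities to SHELXC. Cut where d″/σ falls to about 1.3–1.4 (noise gives about 0.8), even if that is near your diffraction limit, and run up to 10,000 SHELXD trials.
7. Look for a separate high-scoring group on the plot of CCall against CCweak, and confirm it by density modification.

The evidence for this route is narrow and does not cover XSCALE or substantial radiation damage, so compare alternative merges of your own data by the same statistics.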